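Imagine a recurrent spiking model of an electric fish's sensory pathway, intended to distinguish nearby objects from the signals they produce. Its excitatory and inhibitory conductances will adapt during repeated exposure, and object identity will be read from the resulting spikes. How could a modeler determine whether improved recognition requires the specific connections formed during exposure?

Start with what a spike delivers. An exponentially decaying conductance has a time integral equal to its peak times its decay time. Multiplying by the driving force approximates the charge transferred at rest. Average synaptic strength is therefore

S = mean weighted peak conductance × decay time × |V(rest) − V(reversal)|,

and the balance is g = S(inhibitory)/S(excitatory).

Learning can change both g and the placement of weights, so a before-and-after comparison mixes the two. Freezing and shuffling doesn't resolve this, since it can wreck a network whose gain is obtainable without learning. In integrate-and-fire simulations of easy three-stimulus classification, random networks matched to the strengthened inhibition recover almost everything. For this fish model, the amount remains to be found.

Because g is proportional to inhibitory weight, multiplying the inhibitory weights of a fresh draw from the initial distribution by g(final)/g(initial) reproduces the final balance without any learning. Keep that network's plasticity off. Using common inputs, separate new readouts and several seeds, measure held-out accuracy A for all three networks.

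Then A(matched) − A(initial) is the recovered part of A(trained) − A(initial). Report that part as requiring no learned connectivity.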